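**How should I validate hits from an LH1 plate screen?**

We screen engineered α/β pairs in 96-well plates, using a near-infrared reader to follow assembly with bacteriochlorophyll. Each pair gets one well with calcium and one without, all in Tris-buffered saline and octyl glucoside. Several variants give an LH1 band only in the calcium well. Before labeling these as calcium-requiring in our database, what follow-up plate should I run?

**Best answer**

Most people would first add replicates and put wild type on every plate. That can reproduce a misleading result very convincingly. Weakly assembling variants can lose their entire calcium-free signal at an ionic strength around 0.06 M, and ordinary Tris-buffered saline exceeds 0.15 M. Wild type is more tolerant of salt, so good control wells cannot vouch for the buffer. Your follow-up plate needs to start near 0.02 M.

Begin by totaling the ions in a well as I = ½Σcz², where c is molarity and z is charge. Include chelators and carryover from protein stocks. The traditional 50 mM phosphate at pH 7.5 is no remedy, as it comes to roughly 0.12 M and precipitates calcium.

For each 100 mL of new buffer, weigh out 435 mg Tris base and 221 mg Tris hydrochloride. Leave out saline and skip back-titration, and I will be about 0.015 M.

Keep each α with its matched β. Once pigment is in, step the detergent down from 0.9% through 0.75% to around 0.64%, reading spectra to pick the best level for the B820 subunit. Dispense each mixture into wells with no addition, with 5 mM CaCl₂, or with 15 mM NaCl. The last two have equal ionic strength. Use the remaining columns to repeat the calcium comparison at rising NaCl concentrations, because the salt threshold is poorly established and may differ among your hits. Seal the plate, chill it to 4 °C, and read it cold.

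Collect full spectra so that you can score B820 and LH1 against free pigment and log peak position in its own field. More complex does not necessarily mean a redder peak.

Where assembly occurs without calcium but improves with it, enter "calcium-enhanced" with the fold change and ionic strength. Where the calcium-free wells stay blank, enter "not detected without calcium" with the conditions.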